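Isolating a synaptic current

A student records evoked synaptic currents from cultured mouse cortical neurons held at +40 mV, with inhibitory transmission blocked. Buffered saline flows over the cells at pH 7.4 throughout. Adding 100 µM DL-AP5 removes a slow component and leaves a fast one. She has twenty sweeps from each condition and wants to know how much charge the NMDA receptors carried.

Subtract the average trace in DL-AP5 from the average control trace, then integrate the difference to obtain the NMDA receptor charge. Confirm, as usual, that series resistance stayed stable.

The choice of AP5 isomer matters at about pH 6.6–7.2, where the L-isomer potentiates acid-sensing ion channel 1a (ASIC1a) and pure D-AP5 is needed. These neurons were perfused at a steady pH 7.4, where that effect is negligible. The racemate therefore serves as an ordinary NMDA receptor antagonist, and the student can use her recordings as they stand.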